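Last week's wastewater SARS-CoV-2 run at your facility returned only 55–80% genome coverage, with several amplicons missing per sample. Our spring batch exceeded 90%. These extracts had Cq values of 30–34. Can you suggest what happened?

Low template is the likeliest cause, as amplicons often drop out at Cq 30–34. Compare the spring Cq values, then check which amplicons are missing.

1. Scattered gaps that worsen with Cq suggest scarce or degraded RNA. Concentrate more wastewater, minimise thawing and combine duplicate amplifications.
2. Identical gaps across samples suggest primer mismatches, requiring an updated scheme. Alternating gaps implicate one primer pool.
3. Inhibition is likely if a fivefold dilution adds much less than 2.3 cycles. Clean up those extracts.
4. Low read counts or a patchy positive control would point to our processing, calling for resequencing or fresh libraries.

Please send the run ID so we can check depth and controls. Rerunning three extracts beside a good spring extract would help separate sample problems from ours.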